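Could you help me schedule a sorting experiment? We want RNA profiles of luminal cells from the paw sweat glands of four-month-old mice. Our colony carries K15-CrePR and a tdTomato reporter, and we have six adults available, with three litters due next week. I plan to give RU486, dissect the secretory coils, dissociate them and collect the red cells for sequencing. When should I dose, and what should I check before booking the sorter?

Most people would dose the available adults shortly before sorting. That would probably give you a mixed RNA profile, because K15 appears to lose selectivity as the glands mature. Adult induction marks myoepithelial cells as well as luminal cells, even with a two-day pulse. Nearly half of the K15-active cells in a mature gland may be basal, although their share of your red cells could differ.

Use the coming litters, label them while their glands are forming, and let them grow to sorting age.

1. Pilot a dose suitable for pups, and give RU486 daily from postnatal day 5 through 9. House vehicle-treated litters separately.
2. Collect baseline paws on day 22. Stain for luminal K8 or K18 and for myoepithelial smooth muscle actin or p63.
3. In confocal stacks from each mouse, divide the number of red myoepithelial cells by the number of all red coil cells. Proceed if this is near zero and luminal labeling clearly exceeds the vehicle background. Otherwise, lower the dose within the same window or validate another luminal driver.
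4. Keep the induced littermates until four months of age, with no further RU486.
5. Before sorting, repeat the staining in induced mice and age-matched vehicle controls, since leaky recombination could mark either layer during the wait. Compare with baseline, scoring coil, duct and epidermis separately so that you know what could contaminate your dissection.
6. Sort once you have confirmed that the red coil cells are still luminal.

The evidence for this age effect is indirect, and results vary between laboratories. Your tdTomato reporter may also reveal recombination that LacZ would miss. Use some of your existing adults to check: induce them and stain them in the same way. You should see both layers labeled in those animals and essentially only luminal labeling in the coils of mice dosed as pups.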